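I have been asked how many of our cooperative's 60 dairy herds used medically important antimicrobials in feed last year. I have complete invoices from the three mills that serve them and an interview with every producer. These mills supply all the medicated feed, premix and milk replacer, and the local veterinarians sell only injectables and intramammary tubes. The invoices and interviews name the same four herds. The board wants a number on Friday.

A mill invoice records only what passed through the mill. Where veterinarians sell premixes directly, producers may also leave those treatments out of interviews, so the two sources can agree while missing the same herds. In that case I would call the count a minimum until I had checked veterinary prescriptions and sales.

Our veterinarians sell nothing that goes into feed or milk, so my invoices cover every supplier. I will count each herd with a purchase or reported use once and tell the board that it is four of 60, or about 7%.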